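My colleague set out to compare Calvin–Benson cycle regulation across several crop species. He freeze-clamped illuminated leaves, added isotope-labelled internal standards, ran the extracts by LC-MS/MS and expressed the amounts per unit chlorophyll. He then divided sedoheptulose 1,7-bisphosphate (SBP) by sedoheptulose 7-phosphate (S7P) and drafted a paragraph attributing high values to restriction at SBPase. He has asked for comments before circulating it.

Measure what fraction of the SBP labels in ¹³CO₂, or rewrite the argument so that it stands without SBP. The ratio can be about twice too large in cassava, and several times too large in maize, because the peak includes material that photosynthesis does not renew. Arabidopsis and tobacco have not shown this, so the bias can pass for a species difference. Internal standards correct for losses and ion suppression but cannot identify a dormant pool or an indistinguishable compound. Chlorophyll simply cancels from the ratio.

For every genotype, sample from ten seconds to an hour after switching to ambient-concentration ¹³CO₂, holding light and temperature steady. Include unfed leaves and correct the isotopologues for natural abundance. Look for SBP that remains unlabelled after S7P and other intermediates have labelled heavily. Where it does, multiply the ratio by (1 − m₀ of SBP)/(1 − m₀ of S7P), using the plateau fractions with no label. Show the original too, since the adjustment presumes that only the active pool labels, and does so completely.

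Finally, soften "restriction". Demonstrating control requires changing SBPase activity and following assimilation.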